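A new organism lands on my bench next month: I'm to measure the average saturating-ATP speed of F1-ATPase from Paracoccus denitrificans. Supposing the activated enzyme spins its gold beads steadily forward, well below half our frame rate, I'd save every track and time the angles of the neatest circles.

In wild-type yeast F1 with 60 nm gold, that habit gives a Vmax about 20% below power-spectrum selection and measurement. Whether this carries over is unsettled, but if so, I could understate speed.

I'll first measure my picks by both angle and the spectral peak of x + iy, excluding traces with over 2% of points within a third of the radius from the center. Disagreement sends me to center crossings, pauses and frame rate. Then I'll compare their spectral speeds with all other rotors', pooling enough to resolve 20%. If my picks are slower, I switch to spectral selection. If neither comparison differs, I keep my circles.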